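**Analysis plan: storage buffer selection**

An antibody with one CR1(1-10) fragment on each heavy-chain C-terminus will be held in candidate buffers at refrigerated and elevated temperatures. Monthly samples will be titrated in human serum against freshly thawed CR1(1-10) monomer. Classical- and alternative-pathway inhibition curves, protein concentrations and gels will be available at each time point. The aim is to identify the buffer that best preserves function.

These curves arise from CR1 acting on two kinds of convertase. Alternative-pathway convertases assemble on clustered C3b, where tethered units probably bind together, raising molar potency roughly 6- to 12-fold over monomer. Classical convertases are built on C4b, and the gain there is only about twofold. A shared target of two would therefore let a sample lose most of its alternative-pathway potency and still look sound.

We will calculate R = IC50(monomer)/IC50(fusion) for each pathway, using molar concentrations based on intact protein, the same plate and identical serum dilution. The ratios will never be averaged across pathways.

Because the expected range comes from one protein family and does not describe stability, independent runs of verified starting material will define each baseline. Limits will be the mean log R plus or minus three standard deviations.

Buffers will be ranked by retention of both baselines. An alternative-pathway R falling toward 1 to 3 will prompt a check for clipping, even with a passing classical result. Ratios above range will prompt checks for aggregation, concentration error or degraded reference.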